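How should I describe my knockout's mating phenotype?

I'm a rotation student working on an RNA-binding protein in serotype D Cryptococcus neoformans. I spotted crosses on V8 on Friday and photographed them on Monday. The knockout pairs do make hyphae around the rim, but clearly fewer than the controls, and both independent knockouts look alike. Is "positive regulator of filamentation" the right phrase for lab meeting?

Say only "thinner rim at three days" for now. Knocking out a repressor can trigger hyphae by around 8 hours yet leave a weaker rim, so you may have missed a head start on Friday night. Dilute equally counted mating mixtures, tilt them across thin V8-coated slides, and score the sparse middle at roughly 8, 18 and 44 hours. Earlier, more plentiful hyphae per microcolony point to a negative regulator, and later, scarcer ones to a positive regulator. Not every lab sees this reversal, so check with side-by-side spots and overexpression.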